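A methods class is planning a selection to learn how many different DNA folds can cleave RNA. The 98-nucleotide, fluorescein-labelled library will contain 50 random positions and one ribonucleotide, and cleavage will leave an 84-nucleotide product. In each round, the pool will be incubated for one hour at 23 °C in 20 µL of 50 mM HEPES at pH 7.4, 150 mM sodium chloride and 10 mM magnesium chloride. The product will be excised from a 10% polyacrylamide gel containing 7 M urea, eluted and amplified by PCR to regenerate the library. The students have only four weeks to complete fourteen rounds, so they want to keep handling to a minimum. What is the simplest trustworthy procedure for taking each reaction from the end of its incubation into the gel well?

My first thought is to add denaturing stop solution and load directly. But if I picture a band at 84 nucleotides, I need to ask whether it could have arisen other than by cleavage during the hour, since anything there will be amplified.

Could cleavage continue after stopping? Some folds might tolerate denaturant, and heating with free magnesium promotes RNA hydrolysis, so I need chelation too. The reaction holds 20 µL × 10 mM = 200 nmol of magnesium, which a low-EDTA loading dye would not cover. Adding 40 µL of 25 mM EDTA supplies 40 × 25 = 1,000 nmol, a comfortable excess. Magnesium-independent folds could survive that, so I also want strong denaturation and no waiting.

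Could I skip heating? A stable uncleaved fold might run fast and contaminate the product zone, while a real catalyst holding on to its short fragment might run slowly and be lost. Urea at 7 M does not melt every structure, and either error would distort a survey of folds, so a brief heating step earns its place.

Would salt require precipitation? Dilution leaves 150 × 20/60 = 50 mM sodium chloride, plus buffer and EDTA salts. That may broaden bands slightly, but should still separate 98 from 84 nucleotides in a wide lane. Precipitation would add time, losses and another environment in which cleavage might occur.

I would add 40 µL of 95% formamide containing 25 mM EDTA at pH 8 and tracking dye, mix, heat at 90 °C for two minutes, and load immediately into a wide, freshly flushed well of a warm, pre-run gel. I am confident that this will stop the reaction adequately and resolve the product. My one precaution is a non-amplifiable 84-nucleotide marker alongside, because early product will probably be invisible.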